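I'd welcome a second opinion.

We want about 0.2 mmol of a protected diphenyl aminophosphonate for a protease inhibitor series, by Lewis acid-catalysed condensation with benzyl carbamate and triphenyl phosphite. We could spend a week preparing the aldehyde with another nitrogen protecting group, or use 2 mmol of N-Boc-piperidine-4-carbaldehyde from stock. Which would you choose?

Reply:

An acid-labile group meeting a Lewis acid gives me pause, since premature unmasking can let a flexible amino aldehyde fold up and react with itself. That is possibly why di-Boc-5-aminopentanal gives 5% or less and is best replaced by 5-azidopentanal.

Your nitrogen, though, is already held in a piperidine ring, with no open chain to curl onto the aldehyde. Boc-protected piperidine side chains are known to work here, giving roughly 30–50% as diphenyl esters.

Take the bottle from stock and run the usual condensation. From 2 mmol you can expect about 0.6–1.0 mmol, comfortably above your target, so the extra week is unnecessary.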